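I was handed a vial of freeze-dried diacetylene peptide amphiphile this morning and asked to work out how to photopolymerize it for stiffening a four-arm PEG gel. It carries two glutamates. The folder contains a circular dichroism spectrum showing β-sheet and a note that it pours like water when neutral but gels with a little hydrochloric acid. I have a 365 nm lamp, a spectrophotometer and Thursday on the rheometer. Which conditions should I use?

My instinct is to gel it first, since the monomers must line up. But they need one particular geometry, and neutralizing the glutamates could strengthen assembly while making it less reactive. Neither gelation nor that β-sheet spectrum tells me whether it will polymerize. I need to measure the polymer itself.

I'll dissolve it at about 5 mM in water at pH 7, with no added salt. A thin liquid is fine, as it can already hold long fibers, and light may only thicken it. Matching samples go to pH 5 and 9. I'll record spectra from 30 seconds to one hour of irradiation, integrate from 400 to 700 nm, and try finer pH steps around the largest signal. A high A640/A530 ratio will indicate ordered, blue polymer, though neither number is an absolute conversion. If we can get analogs with one more and one fewer glutamate, I'll include them, since a single charge can matter greatly.

For the composite, I'll bring every component to the winning pH before mixing 50 mM amphiphile into 10% PEG. The cross-linker goes in last. I'll try a positively charged one, because pairing it with negative fibers can give severalfold more stiffness. Once the matrix sets, I'll irradiate under mineral oil until the slowest sample's modulus plateaus. I'll allow about 45 minutes if our lamp is intense.

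On Thursday I'll compare moduli before and after exposure at 0.1% strain and 1 Hz, alongside a nonpolymerizing control. I'll measure again after a day in buffered saline, where most of the stiffness could be lost.

The case for pH 7 rests on little evidence, and the packing explanation is an inference. My own spectra will decide, and I'll repeat them if the sequence, salts or lamp change.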